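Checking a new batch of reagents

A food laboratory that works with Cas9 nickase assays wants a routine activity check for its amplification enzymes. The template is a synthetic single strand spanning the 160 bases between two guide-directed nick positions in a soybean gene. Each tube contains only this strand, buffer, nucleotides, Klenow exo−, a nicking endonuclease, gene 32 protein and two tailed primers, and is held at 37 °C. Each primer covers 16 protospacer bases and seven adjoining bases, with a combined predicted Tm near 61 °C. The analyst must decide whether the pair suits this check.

A hurried review would wrongly reject these primers for extending only seven bases past the protospacer. That objection belongs to reactions started by two DNA-bound Cas9 nickases. In those reactions the polymerase seems unable to push the distant complex aside, so its first product ends at the inner border of that protospacer. Only the 3′ overhang of the return primer can anneal, in a duplex further loosened by gene 32 protein. The overhang must then have its own Tm above 50 °C.

The tubes described here contain no Cas9. The template is already single-stranded, so the first primer binds directly and is extended to the template's end. The resulting copy offers the second primer all 23 complementary bases.

The conventional procedure is therefore correct. Calculate the nearest-neighbor Tm over each complete matching region, omitting the tail, and check for self-pairing and cross-pairing. A value near 61 °C is sufficient. Run old and new enzyme batches side by side with template-free blanks. Passing this check establishes enzyme activity, but does not qualify these primers for a Cas9-initiated assay.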